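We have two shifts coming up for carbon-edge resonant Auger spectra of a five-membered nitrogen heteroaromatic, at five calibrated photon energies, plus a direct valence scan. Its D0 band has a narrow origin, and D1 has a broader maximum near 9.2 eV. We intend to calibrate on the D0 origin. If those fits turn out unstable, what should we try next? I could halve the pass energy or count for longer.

Both options assume that the pattern you know from direct ionisation is still there, waiting for better data. Yet sending a molecule through an intermediate state changes the pattern itself. The atoms move before the decay, different vibrational levels gain intensity, and new modes may appear. The origin keeps its energy but can be impossible to pick out at even high resolution.

D0 in such a ring is vulnerable to this at the carbon edge. You could spend a shift obtaining a beautifully precise fit to an excited level, and end up with binding energies too low by a vibrational spacing or more.

I would switch to whichever band best retains its direct shape, and examine D1 first. Its width matters less than being able to recognise the same peak each time. That preference rests on limited, qualitative evidence, so overlay both bands on their direct counterparts at all five energies, with resolution matched and height and offset free.

If D1 holds steady and remains strong enough, take its maximum's binding energy, BE_ref, from your calibrated direct scan. Don't substitute its adiabatic energy. Locate that maximum, KE_ref, in each resonant spectrum, and add Δ = (hν − BE_ref) − KE_ref to every kinetic energy.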